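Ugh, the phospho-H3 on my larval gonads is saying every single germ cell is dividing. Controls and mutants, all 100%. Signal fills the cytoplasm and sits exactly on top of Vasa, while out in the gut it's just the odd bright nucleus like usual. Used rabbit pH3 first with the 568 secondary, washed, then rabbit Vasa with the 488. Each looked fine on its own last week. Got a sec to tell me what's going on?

It's almost certainly because both primaries are rabbit. The 568 anti-rabbit from the first round still has free binding sites that can capture the Vasa antibody, and any leftover 568 can bind it too, so Vasa appears in your pH3 channel. Washing won't reliably prevent that. The gut looks normal because it has no Vasa.

The cleanest fix is to use different hosts, such as mouse anti-pH3 (Ser10) with your rabbit Vasa, and cross-adsorbed secondaries. If you must use both rabbits, directly labeled primaries are the simplest option. Otherwise, after the first secondary, block with normal rabbit serum and then an excess of unconjugated anti-rabbit Fab before adding Vasa. Check that block by omitting Vasa, which should leave the 488 channel blank.

Bleed-through is the other possibility, and you can check it quickly by imaging last week's Vasa-only sample with today's settings. If it shows up in the 568 channel, scan sequentially and narrow the detection window. If it's dark, it's the antibodies.

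I wouldn't score pH3 from this batch, though the Vasa counts should still be usable. On the repeat, count only signal that sits on DAPI-stained chromatin, including nucleus-wide prophase staining. If these are zebrafish at about 8 to 13 dpf, a sizable share of germ cells can be truly positive, particularly with tyramide amplification. That varies between labs, so check it against pH3-only wild types of the same age.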